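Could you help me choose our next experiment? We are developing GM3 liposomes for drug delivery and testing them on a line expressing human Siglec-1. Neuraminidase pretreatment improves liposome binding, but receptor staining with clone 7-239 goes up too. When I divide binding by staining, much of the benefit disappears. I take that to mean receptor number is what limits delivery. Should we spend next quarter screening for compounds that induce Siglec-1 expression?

Both signals can rise because neuraminidase removes the cell's own sialic acids, which mask Siglec-1 from liposomes and even from nanomolar-binding 7-239. Your division therefore cancels part of the unmasking.

Before screening, stain treated and buffer-only cells with 7-239 and 7D2 in separate tubes. Although also ligand-blocking, 7D2 is much less sensitive to masking. Compare their background-subtracted fold changes. If only 7-239 rises appreciably, pursue accessibility and use 7D2 to approximate receptor number. If both climb, measure surface protein independently. Repeat the comparison, since this behavior is established in only one engineered line.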